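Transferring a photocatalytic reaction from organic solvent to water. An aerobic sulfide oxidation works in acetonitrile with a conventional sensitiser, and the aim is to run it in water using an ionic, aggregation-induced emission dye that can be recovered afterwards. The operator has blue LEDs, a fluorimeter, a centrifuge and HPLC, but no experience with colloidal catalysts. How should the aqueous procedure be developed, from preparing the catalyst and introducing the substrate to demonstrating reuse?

Make the catalyst as a fresh suspension and establish that it pellets before optimising the chemistry. Inject 50 µL of 10 mM dye in acetonitrile into 5 mL of rapidly stirred water, avoiding DMSO because it is itself a sulfoxide. Strong emission indicates aggregation. If it is weak, screen 0.5 mM to 0.5 M salt, choosing the lowest level that gives a bright, stable suspension. For a cationic dye, start with NaPF6, since charge-diffuse anions pair with the headgroups far better than chloride does. Iodide also pairs well, but could be oxidised here. For a carboxylate dye, try lowering the pH. Avoid heating the suspension, as larger crystals can be less active. Spin at about 15,000 g for 15 minutes and assay the supernatant by HPLC.

Start with 10 mM thioanisole, giving 1 mol% dye. Add it neat and stir hard, since some will remain as droplets. Recheck the emission, because substrate can dissolve the aggregates. Irradiate with fan cooling under an oxygen balloon, after confirming that the dye absorbs at the LED wavelength.

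Droplets make aliquots unreliable, so use one vial per time point, homogenise with acetonitrile and quantify sulfide, sulfoxide and sulfone against an internal standard. Include dark, dye-free and nitrogen controls. If conversion is slow, try 5 to 10% acetonitrile.

For reuse, centrifuge before extracting the product, as solvent can strip out the dye. Wash the pellet with the same salt solution and sonicate it, still wet, into fresh medium. If it won't pellet, add salt or immobilise it on silica. Run five cycles, measuring dye recovery and comparing yields at about half conversion, because complete conversion hides deactivation.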